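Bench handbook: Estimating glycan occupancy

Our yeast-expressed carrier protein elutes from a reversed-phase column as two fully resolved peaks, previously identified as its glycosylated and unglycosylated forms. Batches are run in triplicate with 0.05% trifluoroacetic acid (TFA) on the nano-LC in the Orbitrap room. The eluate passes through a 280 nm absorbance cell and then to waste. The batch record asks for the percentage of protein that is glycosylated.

1. Confirm which detector supplies the data. In electrospray mass spectra, TFA adducts can imitate glycoforms and may need collision-cell activation to remove them. This assay measures absorbance, where those adducts do not arise, so keep the TFA and run as usual.

2. Integrate both peaks with a consistent baseline. Their areas are directly comparable because glycans absorb negligibly at 280 nm.

3. Divide the glycosylated area by the combined area and multiply by 100. Report the triplicate mean and standard deviation to show repeatability.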